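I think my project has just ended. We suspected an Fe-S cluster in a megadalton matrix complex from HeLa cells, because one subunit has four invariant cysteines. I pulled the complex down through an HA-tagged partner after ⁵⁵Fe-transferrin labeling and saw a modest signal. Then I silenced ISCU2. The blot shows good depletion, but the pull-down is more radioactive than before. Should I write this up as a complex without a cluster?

Not yet, because a real cluster can give exactly this result. Losing ISCU2 makes cells take up extra iron and store it in mitochondria, probably as aggregates that sediment with your resin. Subtracting a knockdown-matched blank will not reliably rescue the data.

Silence the four-cysteine subunit itself, together with any other likely ligating subunit. That should leave iron regulation alone. Transfect, repeat three days later and start labeling then. Induce the bait the next day and harvest two days afterward. Run control siRNA and an unrelated HA-tagged matrix protein in parallel.

First verify that all lysates contain similar ⁵⁵Fe per milligram of protein. Then look for resin counts, divided by input protein, to sink toward the unrelated protein's level. Blot the bait and partners to see whether the complex survived. Finally, compare RNAi-resistant wild-type and cysteine mutants for function and assembly, requiring wild-type rescue and mutant expression.

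Not every lab sees this rise, so test my explanation by counting lysate and control resin from ISCU2-depleted cells.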